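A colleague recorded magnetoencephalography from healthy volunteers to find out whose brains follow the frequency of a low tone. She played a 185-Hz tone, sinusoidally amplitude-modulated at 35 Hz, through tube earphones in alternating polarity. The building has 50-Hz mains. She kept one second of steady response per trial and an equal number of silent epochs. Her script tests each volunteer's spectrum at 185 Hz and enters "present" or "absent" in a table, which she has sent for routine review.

The "absent" entries are premature. This sound contains the 185-Hz carrier and two sidebands, at 150 and 220 Hz, and phase locking to any of them is a frequency-following response. Although the sidebands are acoustically weaker, a healthy listener can have a detectable response at one of them and none at the carrier. The script would miss that person. I recommend rerunning everyone as follows.

1. Fix the targets before reopening the spectra. Drop 150 Hz because it is a mains harmonic, and keep 185 and 220 Hz. The envelope response at 35 Hz belongs in a separate analysis.
2. Using a sensor chosen in advance, average the waveforms for each polarity and subtract one average from the other. Adding them would cancel both targets.
3. Fourier transform the one-second window without padding. It holds whole cycles of both frequencies.
4. Divide each target's power by the mean power of 20 neighboring bins, skipping mains harmonics and other response frequencies. With locally flat noise and no response, this ratio follows F(2, 40).
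5. Enter "present" if either ratio exceeds 4.05, which corresponds to 0.05/2 per target.
6. Run the entire rule on the silent epochs to estimate false positives. Also record with the tubes clamped, because stimulus leakage contains sidebands too.

The table should show which frequencies passed. A volunteer who passes only at 220 Hz counts as a responder, and that pattern is compatible with normal variation. Where neither passes, review the noise and trial count and write "not detected," which does not establish impairment.

I would expect few entries to change. The evidence on how often this happens is thin and comes from EEG, so repeat the recording in anyone whose label changes to see whether the pattern holds.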